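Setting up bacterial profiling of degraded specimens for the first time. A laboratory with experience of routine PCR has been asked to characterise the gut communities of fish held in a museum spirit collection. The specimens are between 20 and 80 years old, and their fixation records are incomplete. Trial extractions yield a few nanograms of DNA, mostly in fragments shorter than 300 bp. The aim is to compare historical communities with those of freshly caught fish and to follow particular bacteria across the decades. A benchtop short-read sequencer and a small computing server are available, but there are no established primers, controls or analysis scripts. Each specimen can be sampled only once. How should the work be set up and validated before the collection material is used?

Begin with a pilot on fresh fish, dividing guts between freezing, ethanol, and formalin followed by ethanol. Use an ancient-DNA extraction with proteinase K and heat reversal of crosslinks, in a separate pre-PCR room.

Test a published multi-region 16S panel with amplicons of about 100 to 200 bp, checking for fish amplification. Sequence at 2x150, aiming for 100,000 pairs, and combine regions with SMURF or Sidle. Include blanks and a fragmented mock diluted to realistic inputs. Close relatives often match across every region, so check by in silico PCR against the whole database whether your target bacteria are distinguishable, and otherwise follow them as groups.

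Next, try expendable museum specimens, with jar fluid and skin controls. Proceed only if duplicate PCRs agree and gut profiles differ from controls. Archive half of each sample, and process fresh fish separately with the same protocol.

If amplification fails, or strain tracking is required, use single-stranded libraries with hybridisation capture.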